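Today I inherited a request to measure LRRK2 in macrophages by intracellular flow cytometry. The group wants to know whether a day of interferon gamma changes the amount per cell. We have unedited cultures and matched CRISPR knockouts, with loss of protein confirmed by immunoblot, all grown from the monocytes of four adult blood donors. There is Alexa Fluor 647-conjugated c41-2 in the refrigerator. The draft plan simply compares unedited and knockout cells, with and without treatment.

My first question is whether the unedited cells will have enough protein to stand clear of the knockouts. I would doubt that with wild-type mouse cells, since cultured mouse macrophages make only about a fifth as much as ours do. Their signal can disappear into background even with a good antibody, and I would be ordering mouse Lrrk2 BAC transgenics to lift it.

These cultures are from human donors. They already have the level that those transgenics are meant to reach, so the draft plan is appropriate and I will follow it.

1. I will split each donor's unedited and knockout cultures into vehicle and interferon gamma wells. The knockouts need both conditions because activation can change background fluorescence.

2. After 24 hours, I will lift all the cells the same way, apply a fixable viability dye, block Fc receptors and stain surface markers. Then I will fix and permeabilize them.

3. Using spare wells, I will titrate c41-2 and keep the concentration that best distinguishes unedited from knockout cells. If they fail to separate, I will check permeabilization, the conjugate and the detector settings.

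4. I will stain each donor's full set together and acquire it at constant settings, gating on live single macrophages and checking that the brightest samples remain on scale.

5. For each donor and condition, I will calculate specific signal as the unedited median fluorescence minus the corresponding knockout median.

6. I will compare treated and vehicle values within each donor, counting donors as the biological replicates. With only four, I will show every pair on the plot.

This will measure endogenous LRRK2 using materials we already have. I can book the cytometer and start the titration this week.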